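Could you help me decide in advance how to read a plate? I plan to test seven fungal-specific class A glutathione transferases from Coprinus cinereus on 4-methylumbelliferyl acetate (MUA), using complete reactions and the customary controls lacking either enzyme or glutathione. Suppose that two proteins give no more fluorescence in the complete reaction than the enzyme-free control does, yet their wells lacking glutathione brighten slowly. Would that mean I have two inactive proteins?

No, that is a pattern that active isoforms give. These enzymes cleave MUA slowly without glutathione, at a few to about twenty turnovers an hour. With 5 mM glutathione some go faster and others become undetectable, so your glutathione-free wells are assays in their own right.

Run all seven at 2 µM with 200 µM MUA in 30 mM Tris-HCl, pH 8.0, both without glutathione and with 5 mM. Follow them for an hour and take initial slopes. Your present enzyme-free control contains glutathione, which itself cleaves MUA, so add a second blank containing only buffer and MUA. Judge each slope against its own blank.

Include a mock purification too. If it brightens equally fast without glutathione, suspect host esterase. Should you later want a binding probe, inhibition of the slow reaction may serve for some Coprinus isoforms, once you have excluded quenching and confirmed binding independently.

If the two proteins clearly exceed both buffer and mock without glutathione, record them as active.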